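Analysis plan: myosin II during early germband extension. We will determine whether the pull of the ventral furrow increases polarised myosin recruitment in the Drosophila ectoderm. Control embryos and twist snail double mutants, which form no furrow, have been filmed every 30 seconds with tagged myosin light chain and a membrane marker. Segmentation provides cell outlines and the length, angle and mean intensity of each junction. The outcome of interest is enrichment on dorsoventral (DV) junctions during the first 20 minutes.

The furrow pulls along the very axis on which enrichment is expected, and does so in only one genotype. It can therefore improve a DV-based score simply by turning myosin-rich junctions. A 30° offset halves such a score at constant polarity strength, so we will measure strength and direction separately.

1. Time zero will be extension onset, verified against the first lateral ectoderm divisions. We will confirm matching fluorophore dosage and imaging settings.
2. Cell elongation, cell orientation and junction orientation will be plotted over time to identify when the genotypes differ geometrically.
3. Mean junction intensities in every cell and frame will be fitted to I(θ) = m + a·cos2θ + b·sin2θ, where θ is the angle from the anteroposterior axis.
4. The unprojected amplitude, A = √(a² + b²), will be calculated per cell and only then averaged. Pooling a and b first would make the result depend on alignment again.
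5. The primary outcomes will be A and dA/dt over time, with embryos as replicates. Mean junctional density will accompany them.
6. Alignment will be compared as |δ|, where δ = ½·atan2(−b, −a) is the deviation from DV. We will also plot the projection, A·cos2δ.
7. Because noise inflates A, each genotype's floor will be estimated by permuting intensities among each cell's junctions.

Greater or faster-rising amplitude in controls, beyond any difference in noise floor, will support recruitment. A gap that emerges only on projection will point to alignment.

Published findings on mechanical recruitment conflict, so we will also test it directly by relating length change to intensity change on junctions parallel to the pull. Recruitment predicts faster density gain during stretching than in stage-matched mutant junctions, whereas equal density suggests compensated dilution. All contrasts will carry confidence intervals, since a nonsignificant result leaves small effects possible.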